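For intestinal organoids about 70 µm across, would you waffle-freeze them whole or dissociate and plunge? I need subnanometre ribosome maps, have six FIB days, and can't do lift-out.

I'd dissociate and plunge. Subnanometre maps need plenty of thin lamellae, and 70 µm is well beyond the roughly 20 to 30 µm at which waffles mill comfortably, so trenching would consume your six days.

Remove the Matrigel in the cold, digest with TrypLE for 5 to 10 minutes at 37 °C with 10 µM Y-27632, and strain to single cells. Allow a short recovery in warm medium, then apply 3 to 4 µl at about 1 to 2 million cells per ml to glow-discharged 200-mesh grids and back-blot, trying 6 to 12 seconds. Avoid glycerol or a cryoprotectant dose meant for whole organoids, as both cost contrast. Freeze one batch in plain medium and others with about 5% and 10% dextran, since cells this size may vitrify incompletely, especially where they lie close together.

Spend the first FIB day comparing the batches, and check ice and contrast in the TEM before using the other five. Keep the lowest concentration that vitrifies reliably. Aim for 120 to 180 nm lamellae, pixels of 2 Å or smaller, and 20,000 to 30,000 ribosomes.

Waffle freezing is better if no batch vitrifies, in which case use a concentrated cell suspension. If you need polarity or native translation states, which dissociation disturbs, waffle-freeze younger organoids around 30 µm across.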